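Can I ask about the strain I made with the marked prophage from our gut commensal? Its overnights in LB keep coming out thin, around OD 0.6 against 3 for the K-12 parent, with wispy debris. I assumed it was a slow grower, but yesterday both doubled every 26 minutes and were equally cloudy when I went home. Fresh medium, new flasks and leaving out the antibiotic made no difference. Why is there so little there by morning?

Your culture is most likely growing up and then lysing overnight because of the prophage. A normal doubling time, equal turbidity in the evening and wispy debris by morning all fit lysis. I'd consider these causes, in order:

1. The prophage induces as the culture gets dense or starved. This can happen in plain LB with no added inducer, but it depends on the phage, so confirm it for yours. Its regulation may be less stable in K-12 than in its native host. Harvesting earlier is the simplest fix, and growth at 30 °C is worth trying.
2. Released phage is reinfecting the culture, either because some cells have lost the prophage or because a mutant phage escapes immunity. Restreak twice on selection and confirm the prophage by PCR. Adding 5 to 10 mM citrate can help if adsorption needs divalent cations.
3. The stock carries a contaminating lytic phage, which fresh medium and flasks wouldn't remove. Colony purification or remaking the strain should clear it.

To catch it happening, follow the parent and three or four purified colonies for 24 hours in a plate reader. Alternatively, start flasks early and read them hourly. Take samples before and after the drop, filter the supernatants at 0.45 µm, and spot tenfold dilutions on lawns of both parent and lysogen.

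A jump in titre with plaques only on the parent supports induction. Plaques on the lysogen too suggest an immunity escape mutant, weak immunity or a contaminant, and PCR on a plaque will tell you whether it is your phage. No plaques doesn't exclude induction, since the phage may lyse K-12 without plating on it, so in that case use qPCR for phage DNA in DNase-treated supernatant. You can also compare the ratio of a phage gene to a chromosomal gene in whole culture, during exponential growth and after the drop. A large rise shows the phage is replicating, even if it makes no intact particles. If the OD drops without phage release, check under the microscope for clumps versus ghosts.

For now, start from fresh colonies and use or freeze cells at OD 0.4 to 0.6 while they are still growing. Don't passage or make stocks from the thin overnights, because the survivors may be enriched for resistant cells or defective prophages.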